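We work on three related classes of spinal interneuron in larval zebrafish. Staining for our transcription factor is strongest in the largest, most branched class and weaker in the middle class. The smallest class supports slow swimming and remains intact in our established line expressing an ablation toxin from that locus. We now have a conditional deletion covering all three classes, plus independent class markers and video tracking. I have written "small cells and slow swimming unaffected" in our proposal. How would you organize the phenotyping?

Hold that prediction until you have measured expression in the small cells. Their survival suggests only that they made too little toxin to die. They could still make enough factor to depend on it.

1. Identify small cells in control larvae using your markers, and perform fluorescent in situ hybridization for the factor. Record mean intensity minus background for each cell, with deleted tissue alongside to check specificity. This step matters most. If sensitive assays find nothing, the predictions below do not apply.

2. Measure the other classes identically, rank all three, and list the traits that follow the ranking. If soma size and branching fall with expression, predict smaller, simpler cells in every expressing class. The smallest class can drop below its own normal range. Expect partial shifts that leave the classes recognizable, while other traits, such as firing properties, may hold steady.

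3. Log each cell's segment and dorsoventral position, and compare matched regions between genotypes. Ask whether changes are greatest where controls express most. Check markers and axon course before dismissing an unusually small cell as misidentified.

4. Predict poorer slow swimming and measure its quality. Track bout duration, distance per bout and tail-beat regularity at matched age and temperature. Record overall activity separately. Larvae with a real deficit may still pass a test that asks only whether they swim.

5. Count each class per segment, so that you can distinguish altered cells from missing ones.

The support for this reasoning comes from one factor in mouse retina, and sublethal toxin expression is an inference. Use it to predict direction, then run a pilot to choose sample sizes. Finally, your deletion affects all three classes. To attribute a change to gene loss within the small cells themselves, you will need a deletion restricted to them.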